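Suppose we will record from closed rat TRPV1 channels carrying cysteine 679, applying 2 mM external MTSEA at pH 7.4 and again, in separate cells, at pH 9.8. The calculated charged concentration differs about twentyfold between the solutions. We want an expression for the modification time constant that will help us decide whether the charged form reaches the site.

Predicting twentyfold slowing would overshoot badly, since modification tracks the cation yet slows only about twofold. Saturation, the likeliest reason, suggests a model. Let rate equal kmax × C/(K + C), where C is active concentration and K gives half the maximum rate, kmax. Inverting gives τ = τmin + τmin × K/C, with τmin = 1/kmax. Simple proportionality discards that intercept. Therefore, dilute from 2 to 0.1 mM at pH 7.4 first. If τ grows much less than twentyfold, try fitting it against 1/C with the intercept retained, and use the expression only if it predicts a third concentration.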